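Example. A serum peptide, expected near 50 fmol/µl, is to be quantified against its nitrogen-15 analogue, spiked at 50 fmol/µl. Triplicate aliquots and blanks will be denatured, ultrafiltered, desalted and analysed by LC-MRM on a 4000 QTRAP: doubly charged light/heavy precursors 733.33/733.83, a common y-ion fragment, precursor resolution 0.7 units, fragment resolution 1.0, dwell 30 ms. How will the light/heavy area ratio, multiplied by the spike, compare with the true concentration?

Your standard should correct for preparation losses and ion suppression, but the instrument also has to distinguish it from the analyte. A gap of 0.5 m/z at charge two is only 1 Da, meaning a single nitrogen-15. The peptides coelute and share the fragment, so selectivity rests on Q1. With a width of 0.7, each precursor could leak into the other's channel at very roughly 10 to 25%.

Symmetrical leakage would cancel at equal concentrations, but natural isotopes break that symmetry. For a 1,465 Da peptide, the M+1 peak is roughly 70 to 80% of the monoisotopic peak, and it falls essentially on 733.83. Whenever its extra neutron lies outside the monitored y ion, it gives exactly your heavy transition. Depending on fragment length, that adds roughly 20 to 40% of the light signal to the heavy channel. Narrowing Q1 cannot remove this, and your triplicates and blanks will still look good.

At a true 50 fmol/µl, I would therefore expect an underestimate, with a ratio of roughly 0.7 to 0.85 and a result around 35 to 43 fmol/µl. The response will also be compressed: high concentrations will be increasingly underestimated, while very low ones will be inflated by leakage from the spike. Use a standard at least 6 Da heavier, with the label retained in the monitored fragment. If you must keep this one, run pure light and pure heavy separately to measure both cross-contributions, then use a nonlinear calibration.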